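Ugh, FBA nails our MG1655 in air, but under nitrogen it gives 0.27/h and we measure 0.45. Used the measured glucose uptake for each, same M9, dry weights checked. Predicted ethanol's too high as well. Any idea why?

My best bet is that the model's ATP maintenance costs are too high for anaerobic growth. They're usually fitted to aerobic data, where an optimistic respiratory ATP yield can hide an inflated demand. Fermentation gives only about three ATP per glucose, so the excess cuts growth sharply and pushes the spare carbon into products, including ethanol. Your 0.45/h is reasonable for MG1655.

To test this, fix glucose uptake, growth and succinate secretion at the measured values, set growth-associated maintenance (GAM) and the ATPM lower bound to zero, and maximise ATPM. That gives the ATP available for maintenance, which you can compare with the original GAM times 0.45 plus the original ATPM bound. If it's lower but still substantial, replace both terms. One growth rate can't separate them, but anaerobic maintenance can be nearly independent of growth rate, so start with GAM near zero and ATPM at the value you just found, perhaps around 20 mmol/gDW/h. Change ATP, water, ADP, phosphate and protons together in the biomass reaction, keeping the ATP used as a building block. That size and split may not hold for every culture, so vary both terms and check against your acetate, ethanol and formate, left out of the fit.

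Next is oxygen getting into the culture, which would also raise growth and lower ethanol. Let the model take up 1 to 5 mmol/gDW/h of oxygen and see whether the amount needed is a plausible leak. Acetate well above ethanol on a molar basis, with a shortfall in the electron balance, points this way, and a zero on the oxygen probe doesn't exclude it. Repeat in sealed, nitrogen-flushed serum bottles with butyl stoppers, or replace any silicone tubing and use oxygen-free gas. The bottles also stop ethanol being stripped, which can make a sparged culture read low.

If neither fits, check the simulation's inputs. Growth at 0.45/h typically takes roughly 15 to 20 mmol/gDW/h of glucose, so if yours is nearer 10, recalculate it over the exponential phase only. Also make sure that pyruvate formate lyase is active, formate and acetate can leave, and no aerobic flux bounds carried over. Failing that, anaerobic chemostats at three or four dilution rates will give you both maintenance terms directly.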